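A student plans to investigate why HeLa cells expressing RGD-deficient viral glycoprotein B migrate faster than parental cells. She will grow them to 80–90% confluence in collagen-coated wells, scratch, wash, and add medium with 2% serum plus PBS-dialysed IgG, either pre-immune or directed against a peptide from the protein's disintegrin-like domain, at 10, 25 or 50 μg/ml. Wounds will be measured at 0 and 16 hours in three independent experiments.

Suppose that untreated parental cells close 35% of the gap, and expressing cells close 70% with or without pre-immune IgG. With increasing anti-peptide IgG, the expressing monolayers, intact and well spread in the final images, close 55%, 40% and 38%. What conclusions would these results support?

Let's start with the excess closure, which is 35 percentage points. The antibody removes 15, 30 and then 32 of them.

Antibody blocking works best on an accessible surface target with no close relatives. Here we have a motif resembling those in HeLa's own ADAM proteins, so cross-reaction could slow the cells independently of glycoprotein B. But doubling the dose from 25 to 50 μg/ml barely changes closure, which levels off just above the parental value. General inhibition would have no reason to stop there. Treating parental cells would test this directly, but it is the less likely explanation.

A scratch assay also assumes a healthy, attached sheet, and we have one. Dialysis removes preservatives, pre-immune IgG does nothing, and the cells remain well spread, so toxicity or detachment cannot plausibly explain a near halving of closure.

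We can conclude that the anti-peptide IgG reverses about 90% of the extra migration in a dose-dependent, saturating way. This supports a role for surface glycoprotein B that does not need RGD and implicates its disintegrin-like region. Because a bound IgG also covers neighbouring surfaces, assigning the effect to the exact motif would take a mutation there.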